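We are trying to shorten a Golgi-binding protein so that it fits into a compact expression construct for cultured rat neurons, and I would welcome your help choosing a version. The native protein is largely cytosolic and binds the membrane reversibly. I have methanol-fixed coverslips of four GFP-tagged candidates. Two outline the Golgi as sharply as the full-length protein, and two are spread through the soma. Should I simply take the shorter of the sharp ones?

A fixed image shows only the protein that stayed through processing. If soluble molecules were lost, a weak binder can look as sharp as full length. Methanol can also abolish real localization, so your dispersed candidates neither validate the assay nor deserve rejection yet.

Choose by live Golgi share instead. Express all four candidates, full length and free GFP at matched levels close to that of the native protein, together with a red Golgi marker. Collect confocal images of living neurons at 37°C, with cytosol above background and the Golgi below saturation.

Threshold the marker channel, beginning at its mean plus five standard deviations, then inspect the masks and settle on one rule. After background subtraction, percent targeted is 100 × total GFP within the mask / total GFP in the cell. Score 20–30 neurons each across separate transfections.

Fixation does not distort every protein, and published experience is mixed, so compare each candidate with its methanol-treated counterpart. Then take the shortest version that matches full length live, and confirm that it functions with the endogenous protein inactivated.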